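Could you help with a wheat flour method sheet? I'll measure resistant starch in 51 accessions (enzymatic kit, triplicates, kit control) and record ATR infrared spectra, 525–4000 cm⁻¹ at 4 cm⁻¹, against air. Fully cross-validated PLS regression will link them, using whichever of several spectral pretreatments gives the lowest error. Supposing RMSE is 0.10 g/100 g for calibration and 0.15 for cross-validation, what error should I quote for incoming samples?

The calibration error of 0.10 describes samples the model has already seen, so the question is how well 0.15 carries over to new ones.

With hundreds of spectral variables and 51 accessions, chance correlation deserves a thought. However, PLS compresses those strongly correlated variables into a few factors, and fitted noise generally fails to predict a sample that was left out. That penalty is already showing in the rise from 0.10 to 0.15. Choosing the pretreatment and factor number on the same cross-validation adds some optimism, but a handful of pretreatments of the same spectra give closely related models. My rough allowance would be a few hundredths, comparable to the sampling uncertainty of an RMSE from 51 samples. This assumes that all replicate spectra of an accession are left out together.

The other consideration is whether that error is useful. Ordinary wheat flour contains little resistant starch, so compare 0.15 with the standard deviation of your 51 reference means. If that is also near 0.15, the model does no better than guessing the average, whereas a value of 0.4 or more would make it useful for screening. This affects what you can use the method for, but leaves the error estimate intact.

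I would quote about 0.15 g/100 g, worded as: "Estimated prediction error is 0.15 g/100 g relative to the enzymatic assay (RMSECV, leave-one-accession-out, n = 51, also used for model selection)." Give the calibration range, moisture basis, pretreatment and factor number alongside it. This is a typical error, so roughly 95% of predictions should fall within ±0.3 g/100 g for similar flours, milled and measured the same way. Expect incoming samples to come out near that figure or slightly above, and update it once you have assayed an independent batch.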